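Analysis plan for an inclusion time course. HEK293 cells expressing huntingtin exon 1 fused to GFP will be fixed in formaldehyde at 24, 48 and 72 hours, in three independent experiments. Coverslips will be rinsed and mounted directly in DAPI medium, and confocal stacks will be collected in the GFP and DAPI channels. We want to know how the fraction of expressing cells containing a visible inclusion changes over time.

An immunostained huntingtin inclusion shows where a particular epitope is available to a particular antibody. One clone can therefore draw a ring where another fills the object, and counts based on one clone call for a co-stain against a different epitope. Here the signal is GFP's own fluorescence, and no antibody is applied. Clone choice cannot affect detection, so we will use ordinary single-channel counting.

We will segment nuclei with DAPI and identify expressing cells by GFP signal above that of untransfected cells. Inclusions will be defined as compact foci exceeding size and intensity thresholds, fixed beforehand and applied to all time points under identical acquisition settings. A person unaware of the time point will check a random selection of fields against the automated calls.

For each coverslip, we will divide the number of expressing cells with at least one inclusion by the total number of expressing cells. We will plot each experiment's values and their mean against time, treating the independent experiment as the replicate, and report the outcome as the fraction with visible GFP inclusions.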